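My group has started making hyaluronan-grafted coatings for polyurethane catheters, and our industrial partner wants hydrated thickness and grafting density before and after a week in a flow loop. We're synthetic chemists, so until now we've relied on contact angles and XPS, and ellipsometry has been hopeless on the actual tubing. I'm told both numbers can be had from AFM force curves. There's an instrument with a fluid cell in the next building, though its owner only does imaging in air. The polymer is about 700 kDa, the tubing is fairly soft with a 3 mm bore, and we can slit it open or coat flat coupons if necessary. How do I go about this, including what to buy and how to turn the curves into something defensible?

Use colloidal probe AFM for thickness, but back up grafting density chemically, since the fitted value is model dependent.

Buy about ten probes with 5 µm silica spheres on 0.03 to 0.1 N/m cantilevers. Practise on flat coupons, then glue down narrow strips of tubing, kept wet, with the cantilever along the trough so the chip clears the edges.

In filtered PBS, calibrate sensitivity on glass and spring constant by thermal tune. Start with 2 to 3 µm ramps at 1 µm/s, up to 2 to 5 nN. Collect 50 curves at three sites on three independently coated tubes per condition, including uncoated, hyaluronidase-treated and static-soak controls.

Convert approach curves to separation h, correcting for cantilever deflection and polyurethane indentation (a Hertz fit at high load). Fit the Alexander-de Gennes approximation, F = 50 kT R L N^(3/2) exp(-2πh/L), over h/L = 0.2 to 0.8, where kT is thermal energy, R probe radius, L thickness and N chains per area. Expect tens to hundreds of nanometres. If some spots resemble the uncoated control after flow, report their fraction separately and fit only the rest, so that patchy loss isn't mistaken for thinning.

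The model assumes crowded, end-grafted chains. If you couple along the backbone, report thickness at a fixed force, say 50 pN, and mass per area instead. Either way, digest a known area with hyaluronidase and assay the released sugars. At 700 kDa, 100 ng/cm² is about 860 chains/µm².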